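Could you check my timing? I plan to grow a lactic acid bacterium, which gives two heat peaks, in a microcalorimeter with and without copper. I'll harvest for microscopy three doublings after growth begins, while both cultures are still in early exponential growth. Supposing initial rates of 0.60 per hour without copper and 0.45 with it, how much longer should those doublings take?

Your plan resembles cases where one figure conceals unlike responses, as when a fracture calculator's single "yes" for previous breaks understates the risk after several. In calorimetry, an initial rate can hide offsetting changes in maximal rate and nutrient affinity, and it misses later phases. That matters when you are judging overall toxicity.

Copper may well have such effects here, but you harvest during early exponential growth. The initial rate sets that pace, whatever combination produces it, and later phases come too late to matter.

Use your rates as they stand. Three doublings take 3 × ln 2 divided by the rate, so expect about 3.5 hours untreated and 4.6 with copper, or roughly 70 minutes longer.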